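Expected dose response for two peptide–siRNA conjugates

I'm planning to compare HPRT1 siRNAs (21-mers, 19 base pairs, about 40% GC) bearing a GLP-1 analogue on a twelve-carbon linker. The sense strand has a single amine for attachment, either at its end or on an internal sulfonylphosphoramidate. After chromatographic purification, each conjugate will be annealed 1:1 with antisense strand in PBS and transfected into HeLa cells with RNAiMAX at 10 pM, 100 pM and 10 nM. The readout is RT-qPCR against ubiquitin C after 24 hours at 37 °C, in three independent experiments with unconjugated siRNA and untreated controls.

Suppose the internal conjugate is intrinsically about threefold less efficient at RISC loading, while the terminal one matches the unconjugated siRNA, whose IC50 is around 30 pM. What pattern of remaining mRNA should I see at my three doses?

The GLP-1 analogue is a targeting ligand, and HeLa cells are not expected to have appreciable GLP-1 receptor. That would matter for free uptake, but RNAiMAX packages the duplexes through their charged backbones and delivers them without the receptor. All three should enter comparably, so the loading difference should appear as a roughly threefold shift in IC50, from 30 pM to about 90 pM.

Assuming a Hill slope of one and complete maximal knockdown, the fraction remaining is IC50/(IC50 + dose), which gives these rough values relative to untreated cells:

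| Dose | Unconjugated | Terminal | Internal |
|---|---|---|---|
| 10 pM | 75% | 75% | 90% |
| 100 pM | 23% | 23% | 47% |
| 10 nM | Under 1% | Under 1% | About 1% |

In practice, poorly transfected cells will probably leave a shared floor of roughly 5–10%, which also lifts the other values slightly.

At 10 pM, the gap is only about a quarter of a qPCR cycle and could easily be lost in variation between experiments. At 10 nM, all three are over a hundredfold above their IC50 and should look alike. The clearest separation will be at 100 pM, where the internal conjugate should leave about twice as much mRNA as the other two. That is close to one cycle, which three consistent experiments have a reasonable chance of resolving.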